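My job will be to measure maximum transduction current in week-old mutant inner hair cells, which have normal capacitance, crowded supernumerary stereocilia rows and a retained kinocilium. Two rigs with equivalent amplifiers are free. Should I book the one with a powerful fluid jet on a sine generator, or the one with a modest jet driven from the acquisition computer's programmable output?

Choosing power assumes that more force will eventually engage everything. In a delicate assembly that takes up force unevenly, something may give way first, so that no setting yields the true maximum.

These crowded bundles may be such a case. A mild jet probably understimulates some rows, and a fierce one can split the bundle before recruitment is complete. Either way I'd understate the mutant's current.

I'll book the programmable rig, because an offset toward the tallest row can recruit more at a harmless sinusoid amplitude. My first attempt will be two matching five-cycle, 50 Hz bursts with a 100 ms excitatory step between them, initially a quarter of peak drive. I'll edge the step up until the second response stops increasing, then divide that response by the first. A ratio above one, absent when I omit the step, would point to current the sinusoid misses.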